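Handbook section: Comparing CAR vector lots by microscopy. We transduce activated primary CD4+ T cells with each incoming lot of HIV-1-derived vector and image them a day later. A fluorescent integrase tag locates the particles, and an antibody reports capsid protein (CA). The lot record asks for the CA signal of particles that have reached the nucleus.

1. Give live cells 15 µM PF74 at 37°C for the final 2 hours, with a parallel DMSO control. This displaces CPSF6, which hides nuclear CA and makes routine staining suggest uncoating.
2. Attach cells to coated glass with drug present, fix in 4% formaldehyde for 15 minutes, and wash.
3. Apply ice-cold methanol for 10 minutes, wash in PBS, block and stain. Primary CD4+ and SupT1 cells need both PF74 and methanol, although either suffices in HeLa-derived cells.
4. Segment integrase spots in 3D so that CA-negative particles count. Divide each mean CA intensity by the average for glass-bound virions in the identically stained DMSO sample.
5. Compare spots per nucleus with DMSO, because labs disagree about whether PF74 removes them.
6. Assess location, capsid integrity and DNA exposure without PF74, which can open capsids, expose DNA and move complexes out of speckles.

Before adopting any cell type, including macrophages, test neither treatment, each alone and both. Confirm that the tag survives methanol, and find the shortest effective pulse.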